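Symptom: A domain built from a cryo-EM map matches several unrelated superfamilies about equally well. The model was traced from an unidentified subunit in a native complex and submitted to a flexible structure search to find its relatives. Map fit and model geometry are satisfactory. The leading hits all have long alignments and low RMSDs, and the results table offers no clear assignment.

Likely cause: The search reports RMSD after repositioning fragments individually, which lets unrelated structures fit closely too. A stiffer bend penalty does not eliminate this effect.

Remedy: Retain each hit's residue pairing and reload both original models. Perform one rigid least-squares fit of all paired Cα atoms, with outlier rejection disabled. Rerank by this RMSD minus m times the matched length, lowest first, calibrating m and the cutoff on known related and unrelated pairs. Inspect hinged candidates before dismissing them, and seek other evidence when competing hits share a fold.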